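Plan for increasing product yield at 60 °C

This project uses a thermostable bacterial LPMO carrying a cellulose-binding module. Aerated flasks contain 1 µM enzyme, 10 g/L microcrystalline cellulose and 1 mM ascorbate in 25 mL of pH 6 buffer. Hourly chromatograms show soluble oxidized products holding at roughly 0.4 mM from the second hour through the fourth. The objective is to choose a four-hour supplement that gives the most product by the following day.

The default supplement will be 1 µM copper-loaded LPMO without ascorbate. Reductant and cellulose can outlast the enzyme even at this temperature, and replenishing ascorbate may harm the new enzyme, probably by raising peroxide levels.

Because evidence at 60 °C is sparse, we will verify this choice. Stalled aliquots will receive enzyme, enzyme plus ascorbate, ascorbate, cellulose plus ascorbate, or nothing, at the initial doses. We will measure oxidized products 20 hours later, correct for dilution and subtract the control. Ascorbate will join the supplement only if it improves on enzyme alone.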